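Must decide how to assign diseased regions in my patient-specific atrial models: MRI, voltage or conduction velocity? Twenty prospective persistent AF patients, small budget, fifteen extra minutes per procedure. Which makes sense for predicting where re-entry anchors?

I'd use conduction velocity, with voltage from the same maps as a supporting measure. Slow conduction bears directly on re-entry, can be used to calibrate model conductivity and needs no extra scan, although none of the three is proven to predict anchors reliably.

After cardioversion and before ablation, spend about seven minutes mapping with a multielectrode catheter during coronary sinus pacing at 600 ms. Repeat the whole map at 250 ms, if 1:1 capture and blood pressure hold, because some tissue slows and loses voltage only at fast rates. This can reinduce AF. If time remains, pace from a second site to check suspicious regions for directional slowing. Estimate velocity over 5 to 10 mm patches, excluding wavefront collisions, and tune conductivity to reproduce the activation times.

Voltage is the fallback when sinus rhythm won't hold, but it depends on contact and direction, and the usual 0.5 mV cutoff doesn't transfer directly to bipolar AF maps. Prefer omnipolar AF voltage, which can approximate the fast map. Late gadolinium MRI is preferable if good scans are already routine or you need predictions before the procedure. Otherwise, its cost and threshold sensitivity count against it.

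Build velocity and voltage versions of each model, vary refractoriness, and place most trust in anchors that persist. Run them with and without the rate-dependent regions, whose role in anchoring is uncertain. Save some 30-second AF recordings before cardioversion as an independent check.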